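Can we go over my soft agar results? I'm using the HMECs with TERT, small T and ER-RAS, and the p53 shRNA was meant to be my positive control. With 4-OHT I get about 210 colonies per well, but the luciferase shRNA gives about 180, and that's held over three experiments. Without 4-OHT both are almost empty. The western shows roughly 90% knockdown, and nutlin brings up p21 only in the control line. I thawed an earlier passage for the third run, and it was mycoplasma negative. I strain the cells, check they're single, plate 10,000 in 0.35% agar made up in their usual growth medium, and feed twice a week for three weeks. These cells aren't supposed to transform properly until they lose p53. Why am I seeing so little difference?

My best bet is that the growth medium is letting RAS-induced cells bypass the need for p53 loss. Continuous EGF, insulin and hydrocortisone can support their growth in agar, possibly by removing the stress that engages p53. Your controls already argue against failed knockdown, clumps and leaky RAS.

1. Test the medium first. Wash both lines and plate with 4-OHT, omitting all three supplements from both layers and the overlay. Restore them in feeds from day 3, keeping 4-OHT throughout. Compare with complete medium, and look for control colonies falling while shp53 colonies persist. Three days is a starting point. If controls stay high, withhold longer or reduce any pituitary extract or serum. If neither line grows, check viability and shorten it. Compare survival on plastic too, since the difference may partly reflect stress tolerance.
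2. RAS induction may be strong enough to mask the difference, since HMEC transformation depends on RAS level. Try your usual 4-OHT dose alongside threefold, tenfold and thirtyfold dilutions.
3. Scoring may hide an effect on size. Reanalyse existing images for diameter, then include a day 14 count and 3,000 cells per well next time.
4. Your parental stock may already be permissive. Nutlin shows that p53 can respond, but not that it restrains growth in agar. Include cells without any shRNA, which also tests for an effect of the luciferase vector.

I would remeasure the images now, then cross continuous and delayed supplements with two 4-OHT doses in one experiment. If nothing separates the lines, obtain an independent parental stock, and meanwhile use plus versus minus 4-OHT as your assay control.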